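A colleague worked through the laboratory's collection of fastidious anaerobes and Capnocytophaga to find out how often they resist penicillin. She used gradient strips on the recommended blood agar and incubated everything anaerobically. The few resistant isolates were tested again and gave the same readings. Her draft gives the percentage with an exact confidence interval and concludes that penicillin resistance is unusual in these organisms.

The conclusion is premature, because her repeat tests could not uncover resistant isolates wrongly passed as susceptible. That is the error to expect here, since strips often give lower penicillin MICs than agar dilution. The shortfall could approach half of all resistance, although its direction is better established than its magnitude.

She should put the collection through reference agar dilution, above all the susceptible isolates, and recalculate the percentage at the same breakpoint. If she cannot, the conclusion should read: "Susceptible strip results were not verified, and the true frequency of resistance may be substantially higher."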